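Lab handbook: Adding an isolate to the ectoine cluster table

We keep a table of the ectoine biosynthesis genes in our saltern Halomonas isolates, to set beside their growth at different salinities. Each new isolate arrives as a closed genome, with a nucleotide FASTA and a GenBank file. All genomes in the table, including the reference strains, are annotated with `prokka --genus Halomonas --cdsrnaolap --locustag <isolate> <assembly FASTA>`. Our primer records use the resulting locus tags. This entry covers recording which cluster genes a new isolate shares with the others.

The annotation command includes `--cdsrnaolap`, so the GenBank files are suitable input. Without that flag, Prokka removes coding sequences that overlap predicted RNAs, even a questionable antisense tRNA, and antiSMASH carries the omission forward. That would call for starting from unannotated DNA. Our command keeps those coding sequences in every strain, so follow the ordinary route.

1. Run `antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir <results> <isolate GenBank file>`. Using the existing annotation preserves the tags in our primer records.

2. Match the cluster's proteins to those in the table by similarity and gene order, because product names alone are unreliable guides to equivalent genes.

3. Search the genome with tblastn for any expected protein that has no match. Its gene may be frameshifted or may lie outside the region that antiSMASH drew.

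4. Enter each gene as present, disrupted or absent, with its locus tag where it has one. Treat any link to salt tolerance as a hypothesis, because an intact gene need not yield an active enzyme.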